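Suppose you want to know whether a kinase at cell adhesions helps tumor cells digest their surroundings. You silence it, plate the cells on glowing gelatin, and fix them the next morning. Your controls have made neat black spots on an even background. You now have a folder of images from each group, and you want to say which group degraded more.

Before you measure anything, look at the silenced group's raw pictures. Changing adhesion can make cells tear a coating that holds perfectly under controls. A threshold counts those holes as digestion, so your inhibition may vanish or run backward. Working blind, outline sharp gaps and the bright, bunched gelatin beside them. Report that area separately, and leave it out of your background and degradation measurements. Then threshold what remains and divide by the nuclei there. Appearance is an unproven guide, so check with a metalloprotease inhibitor, which should stop most digestion but leave the tears.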